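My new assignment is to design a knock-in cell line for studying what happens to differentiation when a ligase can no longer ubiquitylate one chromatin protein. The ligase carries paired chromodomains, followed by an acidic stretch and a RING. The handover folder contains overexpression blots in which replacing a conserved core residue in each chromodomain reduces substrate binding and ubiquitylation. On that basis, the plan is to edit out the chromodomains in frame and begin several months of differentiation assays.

Before ordering guides, I must test a plasmid that lacks exactly the two chromodomains and still has the complete acidic stretch. The whole project assumes that losing those domains stops modification, whereas the folder only shows what happens when altered copies remain attached. Those copies might be obstructing a ligase that needs neither of them. I could spend months studying cells whose substrate is ubiquitylated normally.

I will place the cuts at the outer edges of the predicted folds. Taking the acidic stretch too could produce a defect that I would wrongly assign to the chromodomains. With expression matched to wild type, I will measure substrate binding, then capture tagged ubiquitin and probe for substrate, using empty vector and an inactive RING to define background.

An active deletion would outweigh the old mutant on necessity, and I would pause the edit to map the other binding region. An inactive one would need alternative junctions and a self-ubiquitylation check. Overexpression can hide a requirement, so any eventual line also needs its substrate ubiquitylation measured before differentiation begins.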